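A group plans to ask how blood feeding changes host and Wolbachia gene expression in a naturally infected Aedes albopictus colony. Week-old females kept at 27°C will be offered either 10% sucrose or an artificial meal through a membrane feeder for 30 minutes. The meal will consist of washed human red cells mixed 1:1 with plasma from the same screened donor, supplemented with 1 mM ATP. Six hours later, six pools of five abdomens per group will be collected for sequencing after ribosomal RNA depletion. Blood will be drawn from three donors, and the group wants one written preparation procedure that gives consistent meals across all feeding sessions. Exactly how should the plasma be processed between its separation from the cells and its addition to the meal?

My first thought is to heat the plasma at 56°C for 30 minutes, as is often done for membrane feeds. But what would that achieve here? It protects complement-sensitive organisms in an infectious meal, and this meal contains none. The cells and plasma share a donor, so I expect no incompatibility, and Wolbachia lives inside mosquito cells, largely out of complement's reach.

Could active complement affect the midgut or its bacteria? It could, but that belongs to the blood-feeding response being measured. Heating would also precipitate fibrinogen and alter other proteins, making the meal less natural and adding a step that can vary. It would not erase donor differences either.

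I wonder next whether unheated plasma would destroy the ATP. Plasma and red cells both degrade it, so heating only the plasma would not solve that. Adding ATP just before a 30-minute feed should leave enough to stimulate engorgement.

The anticoagulant deserves thought because the abdomens will still contain the meal at six hours. Heparin can accompany RNA through extraction and might inhibit reverse transcription in the fed group alone. EDTA binds metals strongly. Citrate also binds calcium, but it is an ordinary metabolite and seems the mildest choice at a fixed dose.

That leaves platelets, leukocytes and storage. Residual cells could release variable amounts of mediators on freezing, so I want them removed first. Refrigerated plasma drifts with time, whereas a single freeze preserves most activity.

I would therefore use unheated plasma from blood drawn nine parts to one into 3.2% sodium citrate. Within an hour of separation, spin it at 2,500 × g for 15 minutes at room temperature, take the supernatant without disturbing the pellet, and freeze single-use aliquots at −80°C, keeping donors separate. For each session, thaw one at 37°C until just liquid, invert gently, mix 1:1 with that donor's freshly washed cells, and add neutralised ATP to 1 mM immediately before feeding.

I expect consistent engorgement, and I am fairly confident that heating is unnecessary. My one precaution is to balance donors across sessions, with two fed pools per donor.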